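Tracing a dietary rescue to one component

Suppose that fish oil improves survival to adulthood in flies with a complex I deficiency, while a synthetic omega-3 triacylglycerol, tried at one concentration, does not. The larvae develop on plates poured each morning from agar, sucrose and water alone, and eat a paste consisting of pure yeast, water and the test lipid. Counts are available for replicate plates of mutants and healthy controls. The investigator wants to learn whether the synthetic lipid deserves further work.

Failure at one concentration is weak grounds for rejection, and the next task is to examine the preparation and its delivery. The medium would take priority if it contained an additive that stresses mitochondria. Nipagin, for example, can obscure a synthetic supplement's benefit even when the parent oil works, which calls for testing mutants and healthy animals with and without it. Here, neither plates nor paste contain a preservative. There is nothing to omit, so the ordinary sequence applies on the existing medium.

1. Confirm the lipid's identity and purity. Polyunsaturated fats oxidise readily, so examine both the stock and paste that has spent time at rearing temperature.

2. Test several doses, spanning the amount supplied by the effective fish oil diet. Include unsupplemented paste and fish oil in every run.

3. Give healthy larvae the same series. A decline in their survival suggests adverse effects that could offset a benefit in mutants.

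4. Set up at least five independent plates of 25 first-instar larvae for each condition. Calculate benefit as supplemented survival minus unsupplemented survival, with uncertainty estimated across plates. Add plates if the interval is too wide to support a decision.

5. Verify uptake. Dye in the paste shows whether larvae are eating, and fatty acid analysis after gut clearance shows whether the lipid reaches their tissues. Reformulate if delivery proves poor.

6. If intact, absorbed lipid still fails, fractionate the oil and test the fractions alone and together with the candidate. Rescue may require another component or several at once.

A dose that reproducibly outperforms the unsupplemented control establishes that the lipid is sufficient under these conditions. Whether it accounts for the oil's full effect requires a direct comparison with the oil. If no dose helps despite verified purity and uptake, report that the lipid alone did not rescue over the range tested.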